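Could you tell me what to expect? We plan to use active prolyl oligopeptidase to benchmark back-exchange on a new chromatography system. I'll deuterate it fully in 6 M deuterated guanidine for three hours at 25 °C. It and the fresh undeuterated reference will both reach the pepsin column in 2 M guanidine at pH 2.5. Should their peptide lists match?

Most people would worry about guanidine altering pepsin digestion, but your samples reach the column at the same concentration.

What differs is that one spends hours as a mixture whose ingredients can still react. Unless stopped at once, such mixtures keep losing their original contents. In hot cell extracts, for instance, a carboxylase's product can break down during the assay so quickly that none seems to have been made.

Your enzyme is both the catalyst and the material at risk. Although it favours short substrates, it can cleave itself in 6 M guanidine, probably because molecules that unfold early are cut by the rest. Be prepared for a shorter list, missing some peptides containing proline or alanine. The evidence is too thin to say how many.

Make two versions of the deuterated sample. Preincubate one with a tight-binding active-site inhibitor, initially at 13-fold molar excess for 30 minutes at 25 °C, and check that activity is gone before denaturing. That should preserve the vulnerable peptides. Give the other only solvent, so that it can supply the catalytic peptide, if that survives, since a covalent inhibitor can make it undetectable at its usual mass.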